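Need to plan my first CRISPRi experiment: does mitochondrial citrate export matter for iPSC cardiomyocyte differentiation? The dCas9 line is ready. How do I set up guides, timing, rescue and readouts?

Target SLC25A1, the mitochondrial citrate carrier, with three guides and two non-targeting controls, and ask first whether knockdown changes the percentage of cTnT-positive cells around day 12 to 15.

- Take top-ranked guides from Dolcetto or hCRISPRi-v2, ideally within about 25 to 100 bases downstream of the start site. Transduce at an MOI near 0.3, select pools, and keep the best two, aiming for at least 80% transcript loss with protein loss confirmed.
- If your dCas9-KRAB is inducible, start doxycycline five to seven days before differentiation, since mitochondrial carriers can persist, and treat controls identically. Later, induce at days 0 and 5 to narrow the window, allowing for that lag. If it is constitutive, use early-passage pools and check growth and OCT4 first.
- Use your usual Wnt protocol, with a small CHIR titration and matched confluence at day 0, because slower growth alone can spoil differentiation. Skip lactate selection, which hides efficiency differences and adds metabolic stress.
- Rescue with SLC25A1 cDNA under a heterologous promoter such as CAG, checking that it lacks the guide sites, alongside transport-dead R282H at similar protein levels. For a metabolite rescue, add citrate, expressing its uptake transporter SLC13A5 if your cells lack it, and confirm that intracellular citrate rises.
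- Separately, test whether acetyl-CoA made through ACSS2 can substitute. Give control and knockdown cells sodium acetate at 1 and 5 mM from the start of knockdown, with matched sodium chloride.
- Measure TBXT and MESP1 at days 2 to 3, NKX2-5 and ISL1 at days 5 to 7, and cTnT by flow cytometry at the end, with total cell counts. Blot H3K27ac against total H3 at the earlier points.

Run at least three independent differentiations. I'd believe a defect that appears with both guides and is reversed by the wild-type cDNA only. Acetate rescue would implicate acetyl-CoA supply, while failure wouldn't exclude it, since ACSS2 may be limiting or feed a different pool. Adding ACSS2 with acetate can even worsen the defect in airway cells, so allow for either direction in yours. ACLY knockdown is a useful follow-up.

If nothing changes, check that export actually fell by tracing 13C-glucose into palmitate. Lipids in B27 can mask a requirement, so a defined medium such as CDM3 is worth trying. Also recheck knockdown at the endpoint, because dCas9 and guide cassettes can silence during differentiation.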